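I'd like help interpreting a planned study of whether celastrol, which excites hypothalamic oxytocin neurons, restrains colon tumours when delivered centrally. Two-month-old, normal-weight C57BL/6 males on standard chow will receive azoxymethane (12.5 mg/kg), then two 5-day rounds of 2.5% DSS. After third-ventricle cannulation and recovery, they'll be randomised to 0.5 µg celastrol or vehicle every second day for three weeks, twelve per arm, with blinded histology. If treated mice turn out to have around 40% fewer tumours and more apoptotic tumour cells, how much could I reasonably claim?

Let's draw the chain: celastrol enters the ventricle, acts on the brain, and something downstream changes the colon. Randomising after azoxymethane and DSS means both arms had the same initiating injury, so we're looking at how lesions persist and grow.

One side route is nutrition. Celastrol can suppress feeding through the hypothalamus, and eating less can restrain tumours. To explain 40% fewer tumours in three weeks, though, we'd need a substantial, sustained energy deficit. Celastrol's marked weight effect depends largely on restoring leptin sensitivity in obese animals with high leptin, and lean, chow-fed mice respond little. Ours are young and normal-weight, and both arms share the colitis and surgery. We should report routine weights and food intake, but a deficit that large is unlikely, and we don't need to build the study around pair-feeding.

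Could the drug instead leak out and act on the tumours directly? We're giving about 1 nmol, or roughly 0.02 mg/kg, every second day. Systemic antitumour dosing is typically on the order of milligrams per kilogram, so even complete escape would leave us roughly fifty to a hundred times short. That makes a central site of action much more plausible.

Then we come to the oxytocin arrow. Celastrol has many targets, and the third ventricle borders several hypothalamic populations. Exciting oxytocin neurons makes them a good candidate, but nothing in this comparison shows that they are required. That limits our mechanistic wording without weakening the treatment effect.

So, with a confidence interval supporting the difference, we can claim that centrally delivered celastrol reduces tumour number and increases tumour-cell apoptosis in male mice with AOM/DSS-induced tumours, most likely by acting through the brain. We can describe that as consistent with oxytocin neuron involvement, and apoptosis as a plausible contributor. To say those neurons mediate the effect, we'd need to show that silencing or ablating them removes the benefit.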